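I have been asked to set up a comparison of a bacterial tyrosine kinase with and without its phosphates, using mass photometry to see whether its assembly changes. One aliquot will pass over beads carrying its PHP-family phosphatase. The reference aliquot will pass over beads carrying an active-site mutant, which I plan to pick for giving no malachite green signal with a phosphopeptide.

A mutant that releases nothing from a peptide can still strip a whole protein, as Php1 H64A strips Ptk1 in vitro. If mine does, I will be comparing two dephosphorylated samples and could wrongly decide that phosphate is irrelevant to assembly.

So I will expose the kinase to mutant, wild-type and empty beads under my intended conditions, then blot for phosphotyrosine per unit of kinase. Wild-type beads must remove it. If the mutant matches the empty beads, it supplies my reference. If the signal falls, I will test another substitution.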